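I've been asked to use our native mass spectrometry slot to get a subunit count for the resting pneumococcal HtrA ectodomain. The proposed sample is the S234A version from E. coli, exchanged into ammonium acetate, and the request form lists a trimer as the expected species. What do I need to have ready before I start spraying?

I need active wild type too. In solution that ectodomain is a monomer, whatever the form predicts, while S234A purifies as hexamer and monomer with no substrate supplied. However accurately I weigh the mutant, I will only learn what the mutant does. I'll check that the wild type is intact and active, exchange both into the same buffer, and spray matched dilutions with identical settings. I'll also size both on one calibrated column, since electrospray can distort populations. If the proteins differ, the wild type's subunit count goes down as the resting state.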